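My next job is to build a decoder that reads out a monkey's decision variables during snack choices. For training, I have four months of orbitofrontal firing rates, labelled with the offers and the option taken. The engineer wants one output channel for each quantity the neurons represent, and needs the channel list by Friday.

These recordings arise from neurons tracking correlated values under preferences that shift daily, so distinct response clusters probably merge. Choosing channels by maximum adjusted mutual information (AMI) between clusters and nearest-variable assignments could leave real signals without outputs. I'll fix the channel count by regression, adding variables while each explains at least another 5% of responses, then use AMI to compare subsets of that size. Since the typical shortfall is uncertain, I'll test recovery on simulated populations with our correlations, noise and drift before sending the list.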